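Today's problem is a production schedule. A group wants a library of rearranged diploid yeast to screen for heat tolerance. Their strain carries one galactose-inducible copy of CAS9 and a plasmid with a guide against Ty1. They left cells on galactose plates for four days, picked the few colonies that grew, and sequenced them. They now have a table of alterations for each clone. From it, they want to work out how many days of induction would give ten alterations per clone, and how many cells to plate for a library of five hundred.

A hasty schedule would divide the alterations by four days and extrapolate, promising a yield that extra days are unlikely to deliver. That calculation assumes the survivors were being cut throughout.

Most will have lost CAS9. Cutting at repeats greatly increases loss of heterozygosity, or LOH, and chromosome loss, and either can remove a single-copy gene. So a survivor probably takes a few alterations, loses its nuclease and stops changing, while its neighbors keep cutting and die. Expect about three alterations per clone, excluding aneuploidy, whether you induce for hours or days. Roughly half will be rearrangements.

Here is what the group should do.

First, budget for three, and induce for two to four hours before moving to glucose. Most cells survive, so plating about a thousand should cover five hundred clones. Whether repeated pulses could reach ten alterations is untested.

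Second, if they stay with continuous induction, they should plate about a million cells for a similar library.

Third, genotype CAS9 in the existing clones and keep those lacking it. Record the event that removed it separately, because survival selected for that event.

Fourth, remove the guide plasmid before further analysis, since expression leaks on glucose.

Fifth, sequence a pilot batch. Count a terminal deletion paired with a terminal duplication as one candidate rearrangement. Confirm it with long reads or chromosome gels, which also reveal balanced events. Nearly all deletion and duplication breakpoints should fall in the targeted repeats. Most LOH breakpoints will fall elsewhere, which alone does not show off-target cutting.

Sixth, calculate rates only from pulsed cells, dividing events by clones and assuming one division. Even this is approximate, because Cas9 may linger.

These expectations rest on little evidence, and the timing of CAS9 loss is inferred. Let the pilot set the final numbers.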